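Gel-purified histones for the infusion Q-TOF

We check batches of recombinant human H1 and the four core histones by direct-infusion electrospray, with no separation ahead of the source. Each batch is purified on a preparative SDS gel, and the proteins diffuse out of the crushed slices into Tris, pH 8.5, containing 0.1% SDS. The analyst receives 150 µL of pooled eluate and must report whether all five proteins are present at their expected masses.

A quick acetone cleanup could make you fail a good batch for missing H1 and carrying modified protein. From basic SDS eluates, acetone can lose the H1 signal and generate peaks at successive +98 Da intervals. The peaks probably arise from acetone condensing under basic conditions and then reacting with protein. Working cold or fast is no dependable defense.

1. Drip 50 µL of 100% (w/v) trichloroacetic acid (TCA) into the 150 µL sample and invert. The resulting 25% TCA preserves H1 in a pellet you can dissolve again, which matters more than anything that follows.
2. Allow 30 minutes on ice for precipitation. Collect the protein at 10,000 × g for 10 minutes at 4 °C, and gently remove the supernatant.
3. Rinse away remaining SDS with two 500 µL portions of ice-cold acetone, each followed by 5 minutes at 16,000 × g and 4 °C. The pellet's acidity should limit the unwanted chemistry.
4. Leave the tube open for 20 minutes at room temperature, dissolve the pellet in 100 µL of LC-MS water, and vacuum-dry it so that no acetone carries forward.
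5. Take up the protein in a suitable volume of 50 mM ammonium acetate, pH 9. Because this buffer is basic, it must come last.
6. Before judging a batch, put a known mixture of all five histones through the same workflow. Run its input, eluate and recovered pellet on a gel to locate losses. TCA recovers H1 better than H4, so any ratio between them needs correcting.
7. Infuse that mixture with and without processing, and confirm that H1 survives without new satellites. Evidence for this cleanup is sparse and comes from capillary electrophoresis-MS, although the problem arises in the tube, whichever instrument follows.

Reassess recovery if loads fall sharply or SDS rises. Avoid methanol/chloroform/water and gel filtration, which can both seriously deplete some histones.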